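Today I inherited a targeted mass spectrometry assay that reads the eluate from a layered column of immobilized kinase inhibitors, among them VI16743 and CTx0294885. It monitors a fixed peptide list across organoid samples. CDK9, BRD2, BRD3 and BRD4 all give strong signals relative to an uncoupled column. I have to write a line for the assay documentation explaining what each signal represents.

I could call BRD4 a readout of CDK9 complexes, but this column would catch CDK9 anyway. Diverse kinase ligands, including these two, enrich all three BET proteins, and bromodomain binding needs no obvious acetyl-lysine mimic. BRD2 and BRD3 also lack BRD4's CDK9-recruiting motif. I will document all three as putative direct binders, with indirect capture not excluded. Because enrichment is my only evidence, I will titrate a BET inhibitor and a selective CDK9 inhibitor separately. Losing them with the first, while retaining them as the second removes CDK9, would support that entry.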